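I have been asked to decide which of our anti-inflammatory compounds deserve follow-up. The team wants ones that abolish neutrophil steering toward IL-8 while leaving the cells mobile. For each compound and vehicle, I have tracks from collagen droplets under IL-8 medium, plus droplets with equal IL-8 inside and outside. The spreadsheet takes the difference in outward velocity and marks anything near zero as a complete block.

That rule could promote partial blockers. Cells in the equal-IL-8 droplets may still be following a weak gradient, perhaps from collagen binding IL-8, and subtracting their drift matters most when little response remains. The evidence for this is slim, so I will inspect that drift myself. Before shortlisting, I need IL-8-free and gel-only IL-8 droplets for each treatment. I will score steering as outward velocity under IL-8 medium minus that without IL-8, and see whether gel-only droplets turn any remaining response inward. The equal-IL-8 droplets will tell me whether speed is preserved.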